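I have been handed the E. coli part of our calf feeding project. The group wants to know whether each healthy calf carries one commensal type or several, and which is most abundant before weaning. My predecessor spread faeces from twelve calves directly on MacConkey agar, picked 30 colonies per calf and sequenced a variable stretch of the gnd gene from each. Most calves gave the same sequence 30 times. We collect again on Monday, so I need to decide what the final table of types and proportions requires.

I should deeply sequence gnd amplicons from both the faeces and a sweep of the whole plate. It is tempting to use 1 − 0.05^(1/n), which for 30 matching picks caps other types near 10% with 95% confidence, but that covers only pickable colonies. With chicken caecal Campylobacter, picks can miss abundant types growing on the same plate and can all belong to a minority type. More picks cannot cure such bias. That evidence is narrow and may not carry over to E. coli, so I will check it here.

1. I will mix each sample, freeze half and plate the rest. After picking isolates, I will harvest everything, including confluent growth, which picking never reaches.
2. I will extract DNA from the sweep and, with bead beating, from the frozen half, starting with a tenfold dilution to relieve PCR inhibition.
3. I will amplify in triplicate with a high-fidelity polymerase and sequence deeply, alongside blanks and a known mixture.
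4. I will infer exact variants, allowing length differences, and discard chimeras, sequences with stop codons and variants with ten or fewer reads overall. Rare survivors may still be errors or barcode cross-talk.
5. Once rarefaction curves plateau, I will subsample to equal depth.
6. I will compare direct proportions pᵢ with sweep proportions qᵢ by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Direct reads will supply abundance, and sweeps will show what grows.
7. For each type the picks missed, I will calculate (1 − p)^n from its frequency p and my n picks. A tiny value points to systematic disagreement.

The table must mention that PCR can skew proportions and that one gnd type may include several strains. For the old matching sets, I can write only that one type was detected among 30 colonies, without excluding others.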